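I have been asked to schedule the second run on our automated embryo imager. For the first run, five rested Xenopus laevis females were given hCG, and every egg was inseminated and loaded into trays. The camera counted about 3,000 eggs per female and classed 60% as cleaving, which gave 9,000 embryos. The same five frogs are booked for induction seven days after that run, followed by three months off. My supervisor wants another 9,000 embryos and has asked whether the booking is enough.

My instinct is to worry about empty trays, since oocytes take weeks to grow. But the ovary carries a stock at all stages, and one ovulation doesn't noticeably reduce the next. The trays should be just as full. What I need to allow for is that fewer of those eggs may divide, however they are counted.

First I'll pull out each frog's egg total, N, and cleavage proportion, p. About 200 eggs per frog would be enough for p, so the camera records are ample.

I'll then forecast N eggs at 0.65 × p. That is 15,000 eggs at 39%, or about 5,850 embryos. The eggs required for a target E are E / (0.65 × p), so 9,000 / 0.39 comes to about 23,000.

Normally I would just inseminate 1.5 times as many, but we have no spare eggs. Extra trays for these five would achieve nothing, so I need extra frogs with the same trays per frog. Two rested females, at about 1,800 embryos each, would cover the gap on average. I'll request three, because both clutch size and fertility swing widely. Each clutch gets its own trays, and I'll read cleavage early in case we can still collect and fertilise more.

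How far do I trust 0.65? I trust it less than the unchanged egg count. The real factor could be nearer 0.8, and the evidence covers only young, well-fed laevis from one colony, laying into saline. It says nothing about inducing every week or for life. I'll give the rested frogs the same sperm on the same day, which will help separate a re-induction effect from a poor session. After several cycles I'll substitute our own ratio of mean second-run to mean first-run cleavage.

Finally, I must confirm that our ethical approval covers the schedule and the added animals, as a repeat ovulation brings extra, temporary stress.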